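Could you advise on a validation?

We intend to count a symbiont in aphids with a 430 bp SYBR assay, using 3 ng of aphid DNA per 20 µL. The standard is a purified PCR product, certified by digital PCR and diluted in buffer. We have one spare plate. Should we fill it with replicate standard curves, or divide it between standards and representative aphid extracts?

**Reply**

A wrongly assigned stock concentration is the familiar danger, but certification takes care of it.

Your reference is pure, though, and your unknowns come with a host. Repeating a reference shows how reproducible it is, and says nothing about whether it responds like material in a different background.

In long assays of microbial and soil DNA, wells with scarcely any DNA can amplify less efficiently than well-loaded ones. The cause is unsettled, and I can only suspect the same with aphids. If it applies, your standards will lag and symbiont loads will be overstated, however tight the replicates.

So divide the plate. Run high and low standards, extracts and blanks in two master mixes, one plain and one containing 0.05 ng/µL of a non-target plasmid without primer sites. Calculate efficiency from each well's own amplification curve. If the standards trail in the plain mix and catch up in the other, use the supplemented mix for every well in the survey.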